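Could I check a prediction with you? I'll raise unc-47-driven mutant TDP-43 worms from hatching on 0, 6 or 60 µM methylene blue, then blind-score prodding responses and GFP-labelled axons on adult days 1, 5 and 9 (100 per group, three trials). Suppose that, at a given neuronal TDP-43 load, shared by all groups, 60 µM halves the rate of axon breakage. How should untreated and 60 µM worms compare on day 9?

Your prediction depends on how a breakage rate turns into the damage you can see on a given day. Breaks accumulate, so if both groups start with largely intact axons and the halving holds throughout, treated worms should have experienced about half as many breakage events by day 9.

One thing I would consider with a transgenic model is whether the drug simply lowers expression of the toxic protein. That would need an appreciable difference in neuronal TDP-43 between groups, and you have specified that the load is shared. It therefore cannot explain or enlarge the protection in this prediction.

The other consideration is saturation of the score. If you classify each worm as having any break or none, a worm with one break counts the same as a worm with five. With roughly independent events, halving the rate makes the treated intact fraction the square root of the untreated intact fraction. As rough illustrations, 40% of untreated worms affected would correspond to 23% of treated worms, 60% to 37%, and 80% to 55%. The gap would only become hard to see if untreated worms averaged so many breaks that nearly every treated worm had one too. Nothing you describe suggests that, and your day 1 and day 5 observations would reveal the earlier separation anyway.

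On day 9, you should therefore see clearly less axon damage at 60 µM, with about half as many breaks per worm and a smaller proportion of worms affected, although that proportion will fall by somewhat less than half. I would also expect better prodding responses to the extent that axon damage drives the motor defect, but not necessarily a twofold improvement, since unbroken neurons can still function poorly. Recording breaks per worm will give you the most direct comparison with your prediction.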